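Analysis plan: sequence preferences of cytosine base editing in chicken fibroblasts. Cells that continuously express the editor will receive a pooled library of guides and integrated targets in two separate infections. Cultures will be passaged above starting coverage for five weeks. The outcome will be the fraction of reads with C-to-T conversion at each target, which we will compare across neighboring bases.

Each guide's reads will be summed across the stable harvests, provisionally days 10–17, in place of a week-five endpoint. Human leukemia cells constitutively expressing such editors lose average editing and replicate agreement from about three weeks after infection, even at maintained coverage, and we will assume fibroblasts share that risk.

Pellets will be frozen every three or four days. Mean editing, replicate correlation and correlation between days will define the window, and later harvests with falling editing or agreement will be excluded. We will pool within each infection, recheck agreement, and compare sequence contexts using the combined counts.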